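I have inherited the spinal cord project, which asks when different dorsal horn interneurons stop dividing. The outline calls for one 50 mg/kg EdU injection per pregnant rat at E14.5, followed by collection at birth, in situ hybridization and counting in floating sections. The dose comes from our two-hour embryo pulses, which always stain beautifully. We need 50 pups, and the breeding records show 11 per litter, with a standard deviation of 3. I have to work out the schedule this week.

Those two-hour pulses tell me nothing about survival to birth. EdU can damage cells over subsequent divisions, and a single dose above roughly 25 mg/kg can leave fewer newborns. Dividing 50 by 11 could therefore leave me short, and I cannot count on a later injection for protection.

First, and most importantly, I will cut the dose to 25 mg/kg. Between 10 and 25 mg/kg, rat litters stay close to normal and neurons remain easy to detect. I will count the sperm-positive day as E0.5.

Second, I will deal with any faint signal at the bench. After hybridization, my permeabilized 50 µm sections will get 30 minutes in PBS, 5 mM copper sulfate, 1 mM THPTA, 30 mM sodium ascorbate and 25 µM fluorescent azide, freshly mixed in that order.

Third, I will estimate treated litter size, m, as the untreated mean times the fraction retained. At this dose I can start with a fraction near one, so m is 11. A higher dose would need a pilot, with lost litters entered as zero.

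Fourth, for about 95% assurance, I need the smallest number of pregnant dams n for which n × m − 1.645 × s × √n reaches 50, where s is our standard deviation of 3. Five give about 44 and six give about 54, so I need six. A hypothetical loss of a quarter of the pups would push that to eight.

Fifth, I will stagger the dams and compare the first live births with our records, since the threshold is only approximate. I will check the cord signal and use the cortex as a timing check, expecting deep-layer labeling from this early injection. Small litters with bright nuclei would send me toward 10 mg/kg. Even full litters will not prove that the labeled interneurons are unharmed.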